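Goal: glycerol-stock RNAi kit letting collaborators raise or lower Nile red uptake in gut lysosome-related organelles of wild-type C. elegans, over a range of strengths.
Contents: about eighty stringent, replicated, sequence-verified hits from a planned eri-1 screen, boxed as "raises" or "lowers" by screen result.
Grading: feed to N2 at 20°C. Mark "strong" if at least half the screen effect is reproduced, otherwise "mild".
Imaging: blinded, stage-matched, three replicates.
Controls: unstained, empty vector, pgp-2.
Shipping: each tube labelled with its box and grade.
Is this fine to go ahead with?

The box on each tube comes from eri-1 animals, while the grade comes from N2, the kind of animal collaborators will use. Those strains differ in their sensitivity to RNAi. A clone that works well in eri-1 may give partial knockdown in N2 or effectively none, particularly if its target acts in a resistant tissue such as neurons. Loss of eri-1 also disturbs endogenous small RNA pathways, so some phenotypes could depend on that background.

Does the grading absorb this difference? It does for strong clones, which must reproduce half the screen effect. But "mild" has no lower boundary. A clone retaining forty percent of its effect, one doing nothing and one shifting staining the opposite way all receive that word. Reversals may be rare, but inactive clones are quite plausible among eighty hits from a sensitized strain. A collaborator could therefore pick "lowers, mild" and get the equivalent of empty vector.

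Would the other safeguards catch that? Stringency and replication establish that the hits are real in eri-1, and sequencing establishes their identity, but neither establishes activity in N2. The pgp-2 control shows that feeding and detection work without vouching for any other clone. Blinding and stage matching deal with scorer bias and developmental differences, while unstained animals show the contribution of gut autofluorescence. The measurements look sound, and the weakness lies in how they become labels.

Fortunately, the planned three replicates in N2, with empty vector alongside, already supply what is needed. Some truly weak clones may be indistinguishable from noise, but those would hardly serve collaborators as dependable mild reagents anyway.

Go ahead after changing the labelling rule. Admit a clone only if its N2 effect has a confidence interval, calculated across replicates, that excludes no change from empty vector, and assign its box from the direction seen in N2. Grade the qualifying clones as strong or mild by the size of that effect, using the existing halfway boundary, and leave the rest out of the kit.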